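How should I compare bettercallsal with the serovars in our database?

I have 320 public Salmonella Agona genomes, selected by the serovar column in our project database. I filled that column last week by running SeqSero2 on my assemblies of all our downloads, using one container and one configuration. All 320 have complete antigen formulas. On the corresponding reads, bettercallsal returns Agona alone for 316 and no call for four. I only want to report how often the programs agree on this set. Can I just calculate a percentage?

Yes, a percentage is the right summary.

A database column needs extra care when it holds someone else's precomputed calls. Those can differ from your own run of the same program, sometimes systematically, and the difference then gets blamed on the second tool. Your column already is your own run, made on these assemblies under one configuration. Repeating it would add nothing. Neither program has proposed another serovar, so there is also no dispute for an antigen-gene tree or genome clustering to settle.

Proceed in the ordinary way:

1. Join the two outputs by accession, and confirm that each isolate appears exactly once.
2. Classify each row as the same serovar, a different serovar or no call. From your description, the counts are 316, zero and four.
3. Divide matches by isolates compared. Over the full set, that is 316/320, or 98.8%.
4. State alongside it that all 316 isolates called by both programs agreed. Giving both denominators lets readers distinguish a missing answer from a conflicting one.
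5. Read the logs for the four uncalled samples, and check their read depth and file integrity. If a job simply failed, rerun it and update the counts. Otherwise, retain them as no-calls.
6. Record both software versions, your settings, the assembler and the bettercallsal database release. Mention that SeqSero2 received assemblies while bettercallsal received reads.

Use the word "concordance" in your report. You are comparing two predictions without antiserum results, and bettercallsal takes its reference names from a public database, so the figure does not measure accuracy.

Also say how the set was chosen. Your result describes genomes that your SeqSero2 run called Agona. It does not cover other serovars, or genomes that only bettercallsal would call Agona. With that scope stated, you can write it up.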